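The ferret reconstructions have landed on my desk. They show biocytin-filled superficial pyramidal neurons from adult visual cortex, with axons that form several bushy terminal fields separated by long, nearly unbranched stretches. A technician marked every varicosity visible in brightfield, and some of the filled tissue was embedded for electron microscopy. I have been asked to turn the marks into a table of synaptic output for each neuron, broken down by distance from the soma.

The long stretches between terminal fields are what catch my eye. On comparable axons in cat V1, almost every swelling within a cluster is synaptic, but only about half of those on the links are. The others tend to house mitochondria without vesicles. If ferrets are similar, treating all marks alike would nearly double the apparent output in distance bins crossed only by links.

My first task is therefore to label each piece of axon as cluster or link and tally the two separately in every bin. I will also record varicosity sizes and ask what threshold the technician used, since including the faintest beads probably alters the synaptic fraction.

For each tally, I will multiply the count by the fraction that forms synapses. My provisional formula is cluster count × 1 + link count × 0.55, with the link factor also run at 0.4 and 0.7. I will not exempt unmyelinated links, because nothing establishes that they escape the shortfall.

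Those values are only borrowed. They rest on sparse evidence from peroxidase-filled cat cells, and I have changed both species and label, so even that range may miss the truth. I need to recalibrate using the embedded tissue.

I will pick varicosities in the light microscope first, taking both compartments, several neurons and the whole range of counted sizes. Each must be followed from end to end in serial electron micrographs and scored for vesicles and a postsynaptic density. Those without a synapse stay in the denominator. I will compare neurons before pooling, and note whether boutons often make several synapses, in which case I will need mean synapses per varicosity instead.

Then I can substitute the ferret factors and finish the table. Any contacts verified directly need no discount. Nor will I describe link synapses as weaker, because this calculation tells me only how many there are.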